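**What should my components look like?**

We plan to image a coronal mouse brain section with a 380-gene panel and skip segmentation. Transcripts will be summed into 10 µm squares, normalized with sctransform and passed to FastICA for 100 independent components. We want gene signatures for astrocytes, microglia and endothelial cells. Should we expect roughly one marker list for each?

**Best answer**

Consider how little each observation will contain. A method that groups variables by their shared fluctuations needs to see them together. Divide the counts too finely and related variables seldom coincide, so each can look like a source of its own.

Your squares are about a cell wide, but will mostly catch fragments with few transcripts. That is probably why ICA at this scale returns many components describing just one gene. Expect something like half to have three genes or fewer. Your microglial markers could end up apart, leaving you with no signature to report.

Start at 40 µm. ICA unmixes overlapping sources, so it still recovers scattered cell types as multigene signatures when they share a bin. To settle the width, run 10, 20, 30, 40, 60 and 90 µm grids. In each component, count the genes whose loadings lie at least three standard deviations from the mean. Plot the fraction of components with only one such gene against width, and stay safely above the size where it shoots up.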